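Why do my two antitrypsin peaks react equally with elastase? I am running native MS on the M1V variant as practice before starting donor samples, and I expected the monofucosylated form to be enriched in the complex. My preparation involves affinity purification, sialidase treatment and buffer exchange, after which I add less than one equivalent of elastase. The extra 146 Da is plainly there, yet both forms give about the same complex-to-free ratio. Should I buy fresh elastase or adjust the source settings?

Probably neither, because equal ratios are what desialylated M1V should give. The extra mass proves that fucose survived the sialidase, but its effect depends on the sugars you removed. The likely explanation is that core fucose at Asn271 repositions the outer arms, whose tips can reach the reactive center loop. That mechanism is inferred, although the loss of the effect is established.

Repeat the assay with a portion that skips sialidase, alongside your usual digest, keeping the elastase dose identical and substoichiometric. Make sure digestion is complete, as one remaining sialic acid weighs nearly the same as two fucoses. For resolved pairs differing only by fucose, calculate F = (complex/free, monofucosylated)/(complex/free, non-fucosylated) in three or more independent experiments. Expect F above one without treatment and near one with it. If the digest's F and uncertainty are within your tolerance of one, give those two forms a single reference.

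Sort your donors by variant, since M3 has no fucose effect even untreated. Test other proteins afresh too, because antichymotrypsin keeps glycan effects after desialylation.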